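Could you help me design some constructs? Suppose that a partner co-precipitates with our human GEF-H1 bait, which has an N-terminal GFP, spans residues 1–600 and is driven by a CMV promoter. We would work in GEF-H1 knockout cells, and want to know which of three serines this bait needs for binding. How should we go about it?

Mutating a regulated protein inside cells always makes me ask whether a second defect could masquerade as the intended one. An influenza polymerase mutant designed to lose RNA cap binding also loses a host partner, which is probably part of why it moves faster. In full-length GEF-H1, S399A looks like a broken IKKε contact, but acts by boosting inhibitory phosphorylation at S886.

That detour requires S886 to be present. Your bait ends at residue 600, and the cells supply no full-length copy, so there is no S886 to mutate or monitor.

A plain alanine scan will do. Transfect the unmodified fragment and three single mutants side by side, with GFP alone as background. Precipitate through the tag, divide partner signal by recovered bait, and confirm as usual that any nonbinder is folded before proposing a contact.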